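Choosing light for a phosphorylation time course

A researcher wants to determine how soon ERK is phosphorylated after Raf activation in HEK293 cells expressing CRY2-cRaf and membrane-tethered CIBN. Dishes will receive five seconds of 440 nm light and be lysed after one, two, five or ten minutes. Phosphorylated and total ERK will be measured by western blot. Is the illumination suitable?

Wavelength needs special care when ERK is followed using RLuc8 and coelenterazine-h. There, five seconds at 440 nm briefly weakens cyan emission and inflates the yellow/cyan ratio, so CRY2 is stimulated at 490 nm and the pulse is checked in cells lacking the switch.

A western blot measures phosphorylation in extracted protein, with no luciferase reaction for the stimulus to disturb. Illumination near CRY2's absorption peak is therefore appropriate, even for the earliest sample. The researcher should include a dark dish, normalize to total ERK and proceed at 440 nm.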